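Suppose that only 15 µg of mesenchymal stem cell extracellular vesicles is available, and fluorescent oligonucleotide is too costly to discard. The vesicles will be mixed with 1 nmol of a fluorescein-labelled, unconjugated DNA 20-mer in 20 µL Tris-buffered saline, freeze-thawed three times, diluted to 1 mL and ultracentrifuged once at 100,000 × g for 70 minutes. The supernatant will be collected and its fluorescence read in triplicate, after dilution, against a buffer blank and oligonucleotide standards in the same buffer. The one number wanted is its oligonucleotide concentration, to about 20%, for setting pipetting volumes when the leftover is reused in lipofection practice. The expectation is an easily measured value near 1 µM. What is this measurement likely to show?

One nanomole in 1 mL is 1 µM, so the question is whether anything could remove or hide about a fifth of it.

The vesicles are the obvious candidate. Taking a generous 10¹¹ particles for 15 µg, each 100 nm across, their combined volume is about 0.05 µL. Even if freeze-thawing fully equilibrated their interiors with the 20 µL mixture, they would trap roughly 0.3% of the oligonucleotide. Losing 20% by surface binding would take over a thousand strands per vesicle, which is implausible for unconjugated DNA on negatively charged membranes in saline, especially after fiftyfold dilution.

Free oligonucleotide could sediment, but a 20-mer is only around 1–1.5 S and would need days to pellet at that force. Seventy minutes should remove a few percent at most. Tube walls holding a few picomoles per square centimetre would likewise take only a small share of your 1,000 pmol.

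On the optical side, fluorescein is sensitive to pH and to its attachment to DNA, but oligonucleotide standards in the same buffer account for both. At 1 µM its absorbance is below about 0.1 per centimetre, so inner filtering is negligible after dilution, while even a hundredfold dilution leaves a readily measurable 10 nM. Any unpelleted vesicle material should contribute very little beside that signal. Three freeze-thaws will not appreciably break such short DNA. Trace nuclease could shorten some strands without removing their fluorescence, but the exposure is brief and largely cold, with no added magnesium, and you only need pipetting volumes for practice.

You should see a strong signal corresponding to roughly 0.9–1.0 µM after correcting for dilution, comfortably within the accuracy you need. Go ahead as planned and use the measured value to set your lipofection volumes.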